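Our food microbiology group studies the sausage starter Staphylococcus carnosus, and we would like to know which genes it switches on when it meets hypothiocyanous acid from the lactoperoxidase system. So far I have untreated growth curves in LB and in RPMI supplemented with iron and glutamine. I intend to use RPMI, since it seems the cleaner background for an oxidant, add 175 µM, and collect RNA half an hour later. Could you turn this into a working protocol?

Make LB your starting medium, and confirm a growth response before collecting any RNA. Rich broth looks as though it should quench hypothiocyanous acid (HOSCN), but in *S. aureus* COL the sensitivity runs the other way. Expect that strain to lose one to two hours in LB at about 135–250 µM, and hardly any time in supplemented RPMI even at 250 µM. Because enzymatic stocks are dilute, an effective RPMI dose may be out of reach. The cause is unknown and the evidence covers one strain, so your starter needs its own titration.

1. Prepare fresh HOSCN with lactoperoxidase and remove the enzyme by filtration. Measure bleaching of 2-nitro-5-thiobenzoate in a 1 cm cuvette. Molarity is ΔA412 × dilution factor / (2 × 14,150).
2. Try your highest dose in both media using that batch, with untreated controls. A stall only in LB points to the medium. If neither culture stalls, recheck the stock before concluding that the species is tolerant.
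3. In the responsive medium, grow three independent cultures to an OD540 of 0.5 and divide them. Hold that density fixed, since the cells themselves remove HOSCN.
4. Give single doses of 0, 95, 135, 175, and 250 µM, equalizing volumes with buffer so that dilution cannot pass for inhibition.
5. Read OD for about four hours, because even a long pause can end in normal growth.
6. Select a dose whose delay clearly outlasts your 30-minute harvest. Your proposed 175 µM suits COL in LB, but is only a first guess here.
7. Plate before treatment and at harvest. Lower the dose if counts fall, as regrowth can conceal partial killing.
8. If your strain carries a counterpart of the HOSCN reductase gene *merA*, check its induction before sequencing.

Should RPMI cultures keep growing normally, their transcription may still have changed, which only an RNA measurement can settle.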